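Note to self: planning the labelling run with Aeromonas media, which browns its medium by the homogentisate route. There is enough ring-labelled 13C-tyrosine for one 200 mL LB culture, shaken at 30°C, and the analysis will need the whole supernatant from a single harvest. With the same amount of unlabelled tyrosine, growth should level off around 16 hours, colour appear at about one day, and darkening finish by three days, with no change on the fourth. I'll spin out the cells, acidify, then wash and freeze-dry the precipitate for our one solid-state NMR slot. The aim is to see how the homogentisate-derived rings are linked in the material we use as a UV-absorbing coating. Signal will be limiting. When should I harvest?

I have one labelled culture, one harvest and one NMR slot, with signal in short supply. Growth should stop around sixteen hours, but colour only appears at about a day and keeps deepening until the third. The material I want therefore accumulates well after the cells stop multiplying.

The habit of harvesting a labelled culture near the end of growth comes from making proteins and other cell components, where product tracks biomass and waiting invites degradation or scrambling. This pigment forms outside the cells, as secreted homogentisate oxidises and polymerises. At sixteen or twenty-four hours, much of my label would probably still be in tyrosine, homogentisate or small oligomers, which I would discard with the acid supernatant and washes.

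Would waiting scramble the label? The ring passes intact from tyrosine into homogentisate. Any that is cleaved and metabolised is mostly lost to the pigment, and an early harvest would not recover it. LB also supplies unlabelled tyrosine, so later pigment might be less enriched if peptides release theirs slowly. However, label already in the polymer should stay there, and with one small culture I care most about the total recovered.

Longer oxidation could change the linkages, but I want the structure of the coating material, so mature pigment is the appropriate sample. Some cell lysis may add protein to the precipitate, though its carbon should be mostly unlabelled and much weaker per site than the enriched rings. None of this justifies sacrificing yield. Equally, with no further darkening on the fourth day, I see little to gain from waiting beyond the third.

I will harvest the whole supernatant at about 72 hours. My one precaution is to confirm that the absorbance of a tiny, diluted, cell-free sample has levelled off before spinning, in case this flask runs behind. I am fairly confident that this gives close to the best signal available from the culture.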